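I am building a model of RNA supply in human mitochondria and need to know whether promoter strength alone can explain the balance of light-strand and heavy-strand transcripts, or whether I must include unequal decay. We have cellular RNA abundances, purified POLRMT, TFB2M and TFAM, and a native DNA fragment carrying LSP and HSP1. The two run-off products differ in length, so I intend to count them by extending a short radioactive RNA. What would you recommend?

The customary primer is a dinucleotide, but on LSP's three identical opening bases it slips or forms a dead end. An undercounted promoter would then distort your inferred decay rates. Shifting to a +2 to +4 trimer for anchorage also gives poor priming.

Use the 5′-phosphate-labeled +1 to +3 trimer, homopolymer though it is. It serves both promoters. The evidence favoring it is qualitative and comes from LSP, so check both run-off lengths and raise the primer until both yields plateau. Give your model each band's fraction of lane counts times total primer concentration, per minute of linear synthesis.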